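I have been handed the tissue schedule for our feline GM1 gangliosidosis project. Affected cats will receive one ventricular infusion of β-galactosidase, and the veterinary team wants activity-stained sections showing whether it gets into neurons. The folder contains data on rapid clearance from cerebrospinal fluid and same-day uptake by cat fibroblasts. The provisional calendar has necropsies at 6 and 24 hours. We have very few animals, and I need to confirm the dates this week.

What do I actually need to see? I need enough enzyme inside neurons to stain them, and neither dataset measures that. In mice, a ventricular dose stains mainly around vessels for the first day, with hippocampal neurons following at about two days. Both provisional dates could give me blank neurons from a treatment that works.

I will make 48 hours the first collection and put the remaining cats at 72 and 96 hours. The mouse timing is thinly supported and may not transfer to a larger brain, so I will call this a pilot. Nobody is asking about the route of spread, which leaves me no reason to spend animals on day one.

Will the activity last? The fraction remaining is 2^(−t/H). Borrowing the fibroblast half-life of about nine days for H, I keep roughly three quarters at four days. Feline neurons may differ, but that looks affordable.

I will request separate neuronal and vascular scores against normal and untreated affected tissue. If only vessels stain, I will propose a later date before anyone declares failure.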